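A short piece of regulatory DNA, used to switch on a rescue gene in flies, can itself disrupt the behavior being rescued. Nobody knows why. Moving the construct or changing its activator protein reproduces the defect, because the piece travels with every version.

Similarly, clearing, death staining and colony counts can unanimously declare a yeast indifferent to a killer strain while its cells are growing longer in response. Each detects only death or inhibition. In both cases, apparently varied tests have one limitation in common, so unanimity adds little.

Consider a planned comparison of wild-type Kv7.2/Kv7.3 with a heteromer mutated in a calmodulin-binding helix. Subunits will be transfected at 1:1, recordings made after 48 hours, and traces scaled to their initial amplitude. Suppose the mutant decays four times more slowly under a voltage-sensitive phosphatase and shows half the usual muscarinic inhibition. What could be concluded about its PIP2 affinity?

PIP2 removal travels with both assays, as the DNA fragment does with the constructs. Scaled traces also hide current size, much as survival scores hide shape. A channel with little current and a sluggish response, perhaps from slow lipid exchange, could thus pass twice as a strong binder.

The result would establish only reduced sensitivity to depletion. At least two Kv7 mutants show this pattern while apparently requiring more PIP2 than wild type.

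To find the direction, measure unscaled current density at +40 mV with and without the synthesizing kinase PIP5K, and verify surface expression. Low basal current, fully rescued by a larger fold increase than wild type's, supports lower apparent affinity. Healthy basal current with a smaller increase supports higher affinity. Record decay and recovery half-times in separate cells, and report them as kinetics.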